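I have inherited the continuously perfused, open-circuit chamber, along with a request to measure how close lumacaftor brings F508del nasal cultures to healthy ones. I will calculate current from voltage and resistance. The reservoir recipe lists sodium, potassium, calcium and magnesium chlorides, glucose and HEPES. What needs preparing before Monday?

I must add phosphate to both reservoirs: 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, replacing 4.9 mM KCl, at pH 7.4. Sodium stays in the apical line because the enhancement depends on it. With the inherited recipe I could lose over half the rescued current while healthy cultures read normally, so even my percentage would be low. I will calculate 100 × corrected/healthy from CFTRinh-172-sensitive currents. Since the evidence is slim, I will also perfuse sister inserts without phosphate to see the difference on this rig.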